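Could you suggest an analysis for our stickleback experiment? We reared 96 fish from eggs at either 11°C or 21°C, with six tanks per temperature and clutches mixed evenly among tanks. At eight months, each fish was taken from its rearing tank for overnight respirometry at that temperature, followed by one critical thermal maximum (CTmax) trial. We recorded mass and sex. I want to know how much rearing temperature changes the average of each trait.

An ordinary comparison between groups will do the job.

Thermal experiments need extra care when the same fish is measured warm and later cold. Earlier warm acclimation and heat testing can leave CTmax raised and metabolism lowered even after a month of cooling. Your fish spent their lives at one temperature and had one trial each, so the cold group has no warm history to carry over. Respirometry also came before the heat challenge.

1. Fit `CTmax ~ temperature + log(mass) + sex + (1 | tank)`, giving all twelve tanks unique labels.
2. Fit the same model to log metabolic rate.
3. Inspect the residuals, and allow a separate variance for each temperature if the spreads differ.
4. Report the warm minus cold contrast in CTmax with its 95% confidence interval. Exponentiate the metabolic contrast and its limits to get a ratio.

You need no order term or extra acclimation time. These contrasts estimate the average effect of living at 21°C instead of 11°C, including any effects on development.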